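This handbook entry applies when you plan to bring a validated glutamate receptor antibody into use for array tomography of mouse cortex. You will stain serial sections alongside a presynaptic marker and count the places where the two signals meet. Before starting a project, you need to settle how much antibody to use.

1. Stain at working strength, 5-fold weaker and 25-fold weaker, keeping settings identical so counts are comparable.
2. Measure synapses per volume alongside the fraction of puncta at synapses. Some such antibodies hold that fraction over a hundredfold dilution while detections drop roughly two- to eightfold.
3. Omit the antibody, and separately shift the reference a few micrometres, to reveal background and chance overlap.
4. Among dilutions clearly beating both controls, adopt the weakest that preserves density. Go weaker only for a fraction gain above about 15 points, since smaller changes are ordinary drift.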